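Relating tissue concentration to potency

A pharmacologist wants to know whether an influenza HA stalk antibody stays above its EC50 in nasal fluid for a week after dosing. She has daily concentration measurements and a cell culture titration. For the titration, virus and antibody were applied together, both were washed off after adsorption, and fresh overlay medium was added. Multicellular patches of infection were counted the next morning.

Using this EC50 could badly understate the time above it. Patches require spread, which a stalk antibody may suppress only while present, so removal can make it look around ten times weaker. She should repeat the titration with each dilution at full strength in the overlay, count patches of at least five cells, and fit 100 × (1 − treated/untreated counts) against log concentration. Because evidence across antibodies is sparse, she should run the washed version alongside. The nasal concentrations should then be compared with the EC50 from continuous exposure.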